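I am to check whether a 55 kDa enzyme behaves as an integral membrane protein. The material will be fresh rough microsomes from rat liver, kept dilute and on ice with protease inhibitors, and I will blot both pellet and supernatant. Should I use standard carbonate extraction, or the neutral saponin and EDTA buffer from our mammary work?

Degradation is the obvious fear, but the cold and the inhibitors cover that.

I pause longer over calling something a membrane component because it turns up with membranes. Mere proximity can pass for membership, as when cells resting on an epithelial sheet get counted within it. In mammary microsomes, carbonate leaves some of the casein-rich contents with the membranes, which is why we use saponin and dissociate the micelles.

But these come from liver. They hold no casein aggregates, and they are the classic material in which carbonate opens vesicles into sheets and releases soluble and peripheral proteins. The neutral buffer could leave peripheral proteins attached. I'll use 0.1 M sodium carbonate for 30 minutes on ice, ultracentrifuge, and compare equal shares of the two fractions.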